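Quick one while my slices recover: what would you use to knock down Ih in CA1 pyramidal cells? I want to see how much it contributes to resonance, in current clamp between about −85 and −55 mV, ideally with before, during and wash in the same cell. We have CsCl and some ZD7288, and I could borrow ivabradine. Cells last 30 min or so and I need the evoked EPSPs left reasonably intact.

I'd use 2 mM CsCl. It blocks most Ih within about five minutes and is your only realistic chance of a wash. ZD7288 barely reverses and can depress EPSPs, and ivabradine is slow on and off.

Allow 5 minutes for baseline, 8 for caesium and 15 for wash. Match voltages with DC current and scale the chirp down as input resistance rises. EPSPs will broaden without Ih, so monitor their initial slope.

Caesium also blocks inward rectifiers, which matters most near −85 mV, and resonance surviving near −55 mV is probably M current. Drop to 1 mM if the slice gets excitable, and confirm the resonance result in a few separate cells with 10 µM ZD7288.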